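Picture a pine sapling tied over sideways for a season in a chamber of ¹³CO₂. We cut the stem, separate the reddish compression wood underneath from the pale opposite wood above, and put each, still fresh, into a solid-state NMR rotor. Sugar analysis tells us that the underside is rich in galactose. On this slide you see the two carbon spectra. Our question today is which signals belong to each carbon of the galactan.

These spectra arise from walls whose galactan is disordered and moves little, even in fresh wood. Its broad signals merge with cellulose, so mobility selection and INADEQUATE recover only fragments. We therefore record cross-polarisation proton-driven spin diffusion spectra of both tissues, with 30 ms mixing to connect carbons mainly within one residue. Slice at galactose C4, which means 78.5 ppm for linked residues and 69.5 ppm for terminal ones. Scale the opposite wood to match cellulose at 89 ppm, and subtract its slices from the compression-wood slices. Then vary the scaling, and assign the peaks that stay in place.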